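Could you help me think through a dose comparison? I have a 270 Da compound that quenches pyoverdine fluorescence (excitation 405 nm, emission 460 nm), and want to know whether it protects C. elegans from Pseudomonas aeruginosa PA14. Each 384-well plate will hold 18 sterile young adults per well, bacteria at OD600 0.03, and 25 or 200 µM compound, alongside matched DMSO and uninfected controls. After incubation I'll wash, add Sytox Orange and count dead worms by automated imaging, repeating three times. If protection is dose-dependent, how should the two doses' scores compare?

At 270 Da, 25 and 200 µM correspond to about 7 and 54 µg/ml. Assuming a 50 µl well, that is 1.25 and 10 nmol of compound. Eighteen adults occupy very roughly 0.05 to 0.1 µl, so even tenfold accumulation in the worms would remove only a percent or two. The more relevant sink is pyoverdine, which might reach a few to tens of micromolar as the bacteria grow. If quenching reflects roughly one-to-one binding, the low dose could be partly used up while the high dose remains in excess, which favours a difference between them. The doses would tie if 25 µM already gave full protection, but nothing given suggests that.

A fluorescence quencher also raises the possibility of hiding dead worms, which would mimic dose-dependent rescue. However, quenching pyoverdine at 460 nm most likely reflects an interaction with that molecule or absorption of violet-blue light. Sytox Orange is a different, DNA-bound dye, excited near 547 nm and emitting near 570 nm, where a molecule this small is unlikely to absorb much. Washing also precedes staining. A roughly hundredfold dilution would leave 2 µM at most in solution, far too little for appreciable optical screening or collisional quenching. Compound retained in carcasses would have to remove most of a bright signal to push them below the counting threshold, so this is an unlikely source of false survivors.

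Toxicity at 200 µM could offset protection, but it would have to kill a substantial share of worms, which would be evident in uninfected wells given that dose.

If protection is dose-dependent, the 200 µM wells should have a smaller fraction of Sytox-positive worms than the 25 µM wells. Death should be highest with infected DMSO, intermediate at 25 µM, lower at 200 µM and lowest in uninfected controls. The difference need not be eightfold, because rescue levels off as death approaches background.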